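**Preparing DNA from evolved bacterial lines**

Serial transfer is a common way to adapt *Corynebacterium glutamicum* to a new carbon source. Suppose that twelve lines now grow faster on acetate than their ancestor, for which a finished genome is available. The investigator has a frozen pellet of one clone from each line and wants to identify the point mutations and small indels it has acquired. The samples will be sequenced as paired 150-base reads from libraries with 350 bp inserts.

Choose the lysis method by the length of DNA that the library requires. This species resists detergents, and breaking it mechanically can reduce its DNA to 2–8 kb. That matters for long-read work, where fragments of about 20 kb can instead be obtained with Zymolyase, a yeast-lysing preparation that also contains protease, in mixed detergents with DTT. Here the inserts are only 350 bp. The DNA will be fragmented further in any case, so ordinary bead beating is appropriate.

1. Thaw the pellets, including one of the ancestor, and resuspend each in the lysis buffer of a bead-based microbial DNA kit. Stay within the stated cell limit to avoid overloading the column.
2. Transfer each suspension to a tube of 0.1 mm beads. Beat as the manufacturer directs, cooling on ice between bursts.
3. Centrifuge to settle the beads and debris, and move the supernatant to a clean tube. Treat it with RNase A unless the buffer already contains it.
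4. Add binding buffer, load the silica column and wash it. Spin the empty column once more to remove ethanol, then elute in about 50 µl of 10 mM Tris at pH 8.
5. Measure concentration by fluorometry and check purity by absorbance. An A260/A280 ratio near 1.8 is satisfactory.
6. Run a little DNA on a 1% agarose gel. A smear centered on several kilobases is acceptable. If most of it is only a few hundred bases long, repeat with less beating.
7. Prepare indexed libraries and sequence to roughly 50-fold coverage or more.
8. Map the reads to the reference, call variants and discard those also present in the ancestor.

The remaining variants are candidates for the improved growth. Genes altered independently in several lines deserve attention first.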